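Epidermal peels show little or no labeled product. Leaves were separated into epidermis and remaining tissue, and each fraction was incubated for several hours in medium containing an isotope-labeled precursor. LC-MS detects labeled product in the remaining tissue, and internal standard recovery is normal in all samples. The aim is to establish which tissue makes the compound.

Do not exclude the epidermis yet. Isolated peels can lose nearly all their product within hours, making a source look inactive. Check by comparing unlabeled product before and after incubation.

Repeat by feeding whole detached leaves through the petiole, peeling and freezing only at harvest. Sample several times over 24 hours. Look for the tissue that leads in both labeled product and percent labeling, and measure labeled precursor to check whether delivery explains that lead. Because rapid import remains possible, confirm with biosynthetic gene expression or early mass spectrometry imaging.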